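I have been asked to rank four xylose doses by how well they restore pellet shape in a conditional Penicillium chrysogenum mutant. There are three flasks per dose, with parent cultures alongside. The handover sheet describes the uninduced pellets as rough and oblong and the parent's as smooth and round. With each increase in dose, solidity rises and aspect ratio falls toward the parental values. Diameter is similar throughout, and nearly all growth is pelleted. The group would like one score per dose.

Morphology number is the usual choice, so is there any reason to avoid it? It behaves roughly as (solidity/aspect ratio)^1.5, which makes it unreliable when both quantities drop together. That can happen if a smooth, stunted mutant regains normal hyphae in patches. The edge roughens while the body rounds up, and the score conceals the improvement.

This mutant starts rough, though, and its solidity climbs at every step while its aspect ratio comes down. Both changes push the score upward, so there is nothing to cancel. With size and pelleting steady, I am not leaving out another response either. One number will do.

I will calculate MN = 2√A × S / (√π × D × AR) for each pellet, using its area A, solidity S, maximum diameter D and aspect ratio AR. I will average within flasks, then use the three flask means to put an interval on each dose's difference from its parent control. The smallest gap ranks first, and doses I cannot distinguish will share a place.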